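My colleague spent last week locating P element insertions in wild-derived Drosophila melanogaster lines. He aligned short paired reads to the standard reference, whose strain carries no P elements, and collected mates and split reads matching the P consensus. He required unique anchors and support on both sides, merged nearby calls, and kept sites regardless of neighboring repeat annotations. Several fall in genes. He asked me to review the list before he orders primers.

A list hastily trimmed around annotated repeats would lose real insertions for no benefit. His decision to keep those sites is sound.

Such trimming matters when sequence already in the reference matches the consensus being searched. In human Alu calling, the ancestral 7SL RNA loci do so, and candidates within 200 bp of them are excluded. Reference Alus also attract mates from ordinary fragments, so pair-only calls need about a fragment length of clearance, although long split reads do not.

This reference has no P elements for ordinary pairs to reach into. P is also a DNA transposon, with no parent RNA gene in the fly to play the part of 7SL. The annotated repeats belong to other families and give no reason for a mask.

He should proceed as planned: inspect the junction alignments, design flanking primers with an element-specific partner, and test a random sample along with the gene hits he intends to pursue. I approve the list unchanged.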